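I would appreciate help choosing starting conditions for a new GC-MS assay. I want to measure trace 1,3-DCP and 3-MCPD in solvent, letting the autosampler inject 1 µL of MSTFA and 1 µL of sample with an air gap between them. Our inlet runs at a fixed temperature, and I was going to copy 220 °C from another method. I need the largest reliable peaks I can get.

Peak size in this kind of injection depends on how much derivative forms in the inlet and reaches the column. For your compounds, the response is greater near 100 °C than at 200–250 °C, so copying 220 °C sacrifices sensitivity. Experience does differ across labs, so run a standard three times each at 100, 150 and 220 °C. Use raw areas, since dividing by a labeled standard hides losses. Begin at 100 °C, and keep whichever temperature gives the weaker compound the biggest consistent peak.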